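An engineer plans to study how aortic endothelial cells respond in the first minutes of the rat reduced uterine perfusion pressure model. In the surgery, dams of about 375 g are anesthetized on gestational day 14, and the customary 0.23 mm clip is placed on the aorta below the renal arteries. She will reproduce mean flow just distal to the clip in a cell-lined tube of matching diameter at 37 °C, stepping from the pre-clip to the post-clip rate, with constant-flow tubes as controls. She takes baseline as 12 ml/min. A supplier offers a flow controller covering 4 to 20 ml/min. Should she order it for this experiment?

The controller covers the 12 ml/min baseline, so the decision depends on whether flow just after clipping stays above 4 ml/min, a third of the starting value. The familiar description of this model, a reduction of roughly 40%, would suggest about 7 ml/min. However, that figure describes uterine perfusion pressure in the established model. Pressure downstream can be supported by collateral vessels while little blood passes through the clip itself, and measurements made days later include adaptation that has not occurred in the first minutes. Survival of the hindquarters is likewise no proof of substantial flow at this site.

The geometry is a better guide. The aorta of such a rat is well over a millimeter across, and the clip flattens it into a 0.23 mm gap that must also hold two thicknesses of wall. With each wall approaching a tenth of a millimeter, the remaining slit may be only several hundredths of a millimeter high. Viscous flow through a slit scales with the cube of its height. For a slit 0.05 mm high, 2 mm wide and 1.5 mm long, a 60 mmHg drop drives only about 2 ml/min of blood. The estimate is very sensitive to wall thickness, but it makes near occlusion credible. Downstream dilation would help little once the clip dominates resistance.

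Using medium less viscous than blood would require higher flow to match shear, but the stated plan matches flow in a tube of equal diameter, so that does not rescue the range.

Immediate post-clip flow is more likely than not to fall below 4 ml/min, possibly far below, so she should not order this controller. She should measure flow just distal to the clip during placement in a few dams, then choose a system that controls accurately from near zero to above baseline.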